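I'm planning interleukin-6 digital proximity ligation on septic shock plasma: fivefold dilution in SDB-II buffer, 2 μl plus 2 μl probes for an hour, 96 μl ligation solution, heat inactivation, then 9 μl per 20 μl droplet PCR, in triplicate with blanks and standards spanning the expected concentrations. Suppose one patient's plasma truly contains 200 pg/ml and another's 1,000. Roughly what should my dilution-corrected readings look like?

Fivefold dilution gives 40 and 200 pg/ml. Taking interleukin-6 as roughly 21 kDa, the 2 μl aliquots contain about 2.3 million and 11 million molecules, or about 1 and 5 pM once probes are added. Typical probe concentrations of a few hundred picomolar leave ample excess, so a hook effect is unlikely. Binding need not finish within the hour, because the standards get the same time.

Droplet capacity is the next possible limit. Nine percent of each ligation enters PCR, representing roughly 200,000 and one million antigen molecules against about 20,000 droplets. If every molecule yielded a template, both reactions would saturate. However, a template requires two different probes to bind, stay bound through dilution and be ligated, so conversion is usually a few percent or less. At an illustrative 1%, occupancy would be about 0.1 and 0.5 copies per droplet above background. Conversion would have to reach roughly 10% before the higher sample ran short of negative droplets, and the upper standards would reveal that.

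Plasma could also inhibit the reactions, but it makes up only 0.4% of the ligation and 0.18% of the PCR. Even EDTA from the collection tube falls to tens of micromolar during ligation, against millimolar magnesium. Antibody binding is more exposed, at 10% plasma, where soluble receptor or heterophilic antibodies could shift recovery in an individual patient. Dilution and excess high-affinity probe make a modest bias more likely than a severalfold error, and erasing the difference would require fivefold poorer recovery in the higher sample alone.

The dilution-corrected readings should therefore be roughly 200 and 1,000 pg/ml, about fivefold apart. Identically processed standards should return about 40 and 200 pg/ml for the diluted samples, and only the initial factor of five needs applying.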